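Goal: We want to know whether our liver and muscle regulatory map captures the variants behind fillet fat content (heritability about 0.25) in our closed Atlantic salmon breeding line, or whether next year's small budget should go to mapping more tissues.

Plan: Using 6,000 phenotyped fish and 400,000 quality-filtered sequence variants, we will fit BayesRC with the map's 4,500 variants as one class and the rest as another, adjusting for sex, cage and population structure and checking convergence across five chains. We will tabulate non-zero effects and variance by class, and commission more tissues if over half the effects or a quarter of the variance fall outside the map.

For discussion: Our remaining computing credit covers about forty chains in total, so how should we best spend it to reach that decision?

Our map holds only about 1% of the variants, which makes the count rule lopsided. If the model assigns effects to just 1.2% of the other 395,500, they outnumber the entire map. Tiny effects are hard to distinguish from zero, so their number will depend heavily on the prior, and we could cross that threshold even with a perfect map.

Variance is more meaningful, but it has a related problem. Our closed line should carry long shared haplotypes, so a causal variant inside the map will probably have many close proxies outside it. BayesRC can favor an enriched class, yet those proxies may collectively absorb much of the signal. We do not know whether that leakage would be a tenth of the variance or well over our quarter.

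Six thousand fish should give useful signal at a heritability of 0.25, and our adjustments address sex, cage and broad ancestry. None of that separates variants that are inherited together. Nor would extra chains on the real phenotypes, since they could all converge on the same misleading allocation. Comparing against random maps would test whether ours is enriched, but an enriched map can still be very incomplete.

What we need to learn is whether this analysis can tell a complete map from an incomplete one in our fish. We should keep five chains for the real data and spend about thirty on phenotypes simulated from our actual genotypes at the same heritability. Ten would place all the genetic variance in the map, ten would place a quarter outside, and ten would place half outside, with each set spanning a few larger effects through to many small ones. The last five chains can repeat selected simulations to check convergence.

We should drop the count rule and commission more tissues only if the real outside variance clearly exceeds what complete maps produce and resembles the incomplete cases. We can be quite sure the original rule risks a false alarm, though less sure the simulations will separate. If they overlap broadly, this analysis should not decide next year's budget.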